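A microbiologist who sees no colonies around an antibiotic spot after two days would naturally assume that none of the plated E. coli mutants is resistant. With sulfonamides, however, resistant cells may be growing there so slowly that the plates need about a week.

The deadline was learned from faster cases. Any assay that inherits its timing this way can write off subjects that are merely behind.

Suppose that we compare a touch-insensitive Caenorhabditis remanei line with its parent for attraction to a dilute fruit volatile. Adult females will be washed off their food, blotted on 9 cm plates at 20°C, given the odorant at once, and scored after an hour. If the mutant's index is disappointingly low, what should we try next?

That hour is also inherited from vigorous animals, and a low index may be as misleading as the empty zone. In C. elegans, touch-insensitive mec-4 worms clump for about 15 minutes after washing, which is expected to weaken their apparent attraction. Whether this species behaves similarly has to be checked before we call the line a poor smeller.

Longer incubation rescues the bacterial test, but a volatile gradient does not keep. Worms that set out late get a different stimulus, which neither extra time nor excluding the origin corrects. The start itself has to move.

1. Watch both washed lines on bare plates and time their dispersal. If both separate promptly, seek another explanation.
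2. Otherwise, give both the same wait, beginning with 15 minutes and extending it if clumps remain.
3. Add 1 µL each of odorant and solvent, on opposite sides.
4. After five minutes, add 1 µL of 1 M azide to each spot.
5. At a common endpoint beyond two hours, calculate (odor − control)/(odor + control) from trapped worms alone.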